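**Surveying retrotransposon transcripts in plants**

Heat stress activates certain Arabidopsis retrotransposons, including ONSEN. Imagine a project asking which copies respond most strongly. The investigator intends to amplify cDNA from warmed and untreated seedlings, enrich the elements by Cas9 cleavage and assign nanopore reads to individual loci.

Reads accumulate only while pores are threading strands. With repeat-targeted, amplified human cDNA, dephosphorylation alone leaves most pores holding adapter. Blocking 3′ ends beforehand with terminal transferase and ddGTP virtually removes this occupancy, and protease after cutting roughly quadruples yield, giving about fortyfold more early output altogether.

Whether plant libraries benefit is unknown, so inspect pore states from the first 30 minutes of a dephosphorylation-only run. If adapter is scarce, omit blocking, pool barcoded aliquots prepared with and without protease, and keep digestion if it helps. If adapter is plentiful, try both treatments on the seedling cDNA.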